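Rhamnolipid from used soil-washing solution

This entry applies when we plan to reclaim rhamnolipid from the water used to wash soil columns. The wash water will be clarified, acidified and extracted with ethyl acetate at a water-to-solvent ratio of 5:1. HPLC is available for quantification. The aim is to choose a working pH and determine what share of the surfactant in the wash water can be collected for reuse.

The natural first move is to test the extracted water and count whatever has disappeared as reclaimed. This can greatly overstate recovery. In acidic supernatant from recombinant P. putida making mostly mono-rhamnolipid, almost everything leaves the water at this ratio, but roughly a third to three quarters never enters the clear solvent. Soil washings may or may not behave alike, so check them as follows.

1. Set aside some clarified wash water. Its concentration, multiplied by the aliquot volume, gives the starting mass.
2. Prepare triplicate aliquots at pH 3 and at your customary pH. In the bacterial system, pH 3 gives the least interphase, the layer between the liquids, although it still loses a third or more.
3. Add one volume of ethyl acetate per five of sample. Shake for 30 minutes at 250 rpm and room temperature, then centrifuge to separate the layers.
4. Collect the clear solvent and water, and measure their volumes. Ethyl acetate partly dissolves in water, so the volumes added will not serve.
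5. Keep any interphase and extract it with acetonitrile, recording the extract volume. It may contain product you would otherwise discard.
6. Assay the starting sample and all three fractions by HPLC, and multiply concentration by volume. A clean-looking boundary does not guarantee good recovery.
7. Calculate recovery as rhamnolipid mass in the clear solvent divided by starting mass. This is the deciding figure, because it counts only what you have collected.
8. Compare the sum of the fractions with the starting mass, and check volumes and calibration if it is low. The balance can show where product went, but cannot identify the cause.
9. If the interphase contains product, try re-extraction or more solvent. Both are unproven, so measure recovery again afterward.
10. Retain your customary pH if it recovers nearly everything. If it does not, adopt whichever pH puts more rhamnolipid in the clear solvent.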